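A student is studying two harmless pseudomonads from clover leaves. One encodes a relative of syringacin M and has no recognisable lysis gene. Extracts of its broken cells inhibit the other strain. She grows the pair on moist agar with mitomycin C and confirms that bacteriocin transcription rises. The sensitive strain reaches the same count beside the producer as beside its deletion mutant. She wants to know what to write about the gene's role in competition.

**1. How do counts like these arise?**

They can arise when a bacteriocin is made but stays inside the cells. Mitomycin C raises transcription without necessarily providing an exit, whereas making an extract breaks cells open. She cannot yet dismiss a competitive role.

**2. What should she do next?**

She should dry established mixtures to free the protein, then allow regrowth, when suppression becomes visible. She pairs the sensitive strain 1:1 with each genotype at OD600 0.01 and spots 5 µL on filter discs. These spend 16 hours at 28°C on King's B topped with 0.5% agar containing 1 mM CaCl₂. She lifts them off, dries them for 4 hours above saturated MgCl₂ in a sealed box at room temperature, and moves them unrinsed to fresh plates. She counts 48 hours after spotting, alongside undried controls.

**3. What would demonstrate an effect?**

The value log10(sensitive CFU with mutant / sensitive CFU with producer) should become positive, with producer and mutant rebounding equally. The mutant accounts for killing by drying itself. Evidence for this approach is limited to one strain pair, so she should verify release by immunoblotting cell-free washes for tagged protein.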